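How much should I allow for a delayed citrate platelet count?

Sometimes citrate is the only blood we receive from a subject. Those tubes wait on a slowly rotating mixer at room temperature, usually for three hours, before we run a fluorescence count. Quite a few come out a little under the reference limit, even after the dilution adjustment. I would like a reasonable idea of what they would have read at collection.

Most people would first allow 10–20% for citrate and treat anything still low as real. That is reasonable for tubes resting in a rack, but your mixer roughly doubles the three-hour loss. Even slow rotation produces clumps that fluorescence cannot count as separate platelets, so expect about 30% to be missing.

Divide your dilution-corrected result by 0.70, without applying the 1.1 factor again. For example, 112 × 10⁹/L becomes about 160, whereas assuming a 15% loss gives 132 and the opposite interpretation. Many of your mildly low subjects probably have normal counts.

Keep the measured number in the report, call the estimate approximate, and confirm on freshly drawn blood. The factor has limited support across instruments and varies by person. You can check it locally by counting paired mixed and stationary tubes at collection, at 15 minutes and then hourly.

Ask for EDTA where the subject's platelets tolerate it, since mixing scarcely alters those counts. Otherwise, run citrate immediately or hold magnesium sulfate upright without agitation. Three hours on the mixer costs magnesium sulfate about as much as citrate.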